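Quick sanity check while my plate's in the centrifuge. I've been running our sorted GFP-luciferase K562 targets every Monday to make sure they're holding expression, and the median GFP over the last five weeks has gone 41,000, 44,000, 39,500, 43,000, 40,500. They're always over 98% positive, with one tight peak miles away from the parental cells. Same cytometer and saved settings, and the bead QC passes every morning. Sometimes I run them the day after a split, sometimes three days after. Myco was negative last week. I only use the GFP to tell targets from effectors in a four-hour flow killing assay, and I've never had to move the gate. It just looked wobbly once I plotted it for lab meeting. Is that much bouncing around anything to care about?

No, that's a stable line. Your readings all sit within about 6% of their average, with no downward trend, which is ordinary variation from time since splitting and the cytometer itself. Real loss of expression would show as a steady decline, a dim shoulder or a growing negative population, and you have none of those. Your assay only needs targets to separate cleanly from effectors, so carry on as you are.

For lab meeting, start the y-axis at zero or overlay the five histograms with the parental cells, and it will look as flat as it is.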